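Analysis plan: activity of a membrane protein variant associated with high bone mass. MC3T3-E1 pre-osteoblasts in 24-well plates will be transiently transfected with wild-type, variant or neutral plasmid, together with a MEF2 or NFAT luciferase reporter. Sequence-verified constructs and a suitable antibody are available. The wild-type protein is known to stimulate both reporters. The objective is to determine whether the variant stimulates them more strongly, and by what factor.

Luminescence in this assay builds as the effector accumulates and drives luciferase production, until some step becomes limiting. By 24 hours, two active proteins can therefore yield matching signals despite a roughly threefold difference in activity, even when they signal indirectly.

The primary endpoint will accordingly be measured 9 hours after addition of transfection mix, using 100 ng each of effector and reporter. A supporting 24-hour titration will rise twofold from 6 ng of effector to the plateau, with constant reporter and neutral plasmid balancing total DNA.

Induction will be defined as signal divided by the concurrent neutral control. The variant-to-wild-type induction ratio will be reported for each reporter, dose and time, without pooling. A ratio will be interpreted only where both constructs clearly exceed control, remain responsive to dose or time, and show equal abundance on matched immunoblots. Agreement at the plateau will not count as equivalence.

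Because 9 hours is not an established optimum, harvest will be delayed somewhat if signals are near baseline, or advanced if responses have already flattened and merged.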